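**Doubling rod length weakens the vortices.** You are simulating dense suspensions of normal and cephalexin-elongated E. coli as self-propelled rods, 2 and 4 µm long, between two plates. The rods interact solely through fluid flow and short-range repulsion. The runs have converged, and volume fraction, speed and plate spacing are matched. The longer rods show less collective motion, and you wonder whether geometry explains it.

Go ahead and compare the normalized flow spectra, subtracting each length's dilute value from its high-density peak. Read the difference as an effect of length within your model. At the bench, that reading can fail because cephalexin elongation promotes aggregation by Antigen 43, and affected cultures must be replaced with a validated flu knockout. Your force laws contain no adhesion, so lengthening a rod cannot make it sticky. No extra control for that is needed, and weaker flow alone does not indicate a bug.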